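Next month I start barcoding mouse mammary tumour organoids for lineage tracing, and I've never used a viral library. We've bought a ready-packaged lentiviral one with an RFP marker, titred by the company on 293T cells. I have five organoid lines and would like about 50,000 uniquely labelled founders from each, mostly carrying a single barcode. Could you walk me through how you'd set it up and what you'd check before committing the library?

Start by titring the library on each organoid line, because the 293T titre may greatly overestimate infection. Aim for 10 to 15% RFP-positive cells, at which over 90% of labelled cells should carry one barcode.

- For the pilot, dissociate to single cells and test five or six threefold virus dilutions plus a mock. Spin at 600 g for an hour at 32°C with 4 to 8 µg/ml polybrene and 10 µM Y-27632, incubate for about four hours, then embed. Measure RFP by flow at 72 to 96 hours.
- Measure how many cells regrow after the full procedure, including sorting. At 10% labelling and 10% regrowth, 50,000 founders requires five million cells per line.
- Check library complexity and evenness in the supplier's sequencing data. With one million evenly represented barcodes, about 5% of founders will share one, so several million is preferable.
- Test barcode PCR on pilot DNA, and confirm that you have enough virus for all five lines plus a repeat.

Aliquot the virus at first thaw so that pilot and experiment have the same freeze-thaw history. Scale up by adding identical wells, sort RFP-positive cells, and expand before freezing backups and sequencing duplicate baseline samples to count your actual founders. Carry at least 100 cells per barcode through passages, or bottlenecks will look like clonal selection.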